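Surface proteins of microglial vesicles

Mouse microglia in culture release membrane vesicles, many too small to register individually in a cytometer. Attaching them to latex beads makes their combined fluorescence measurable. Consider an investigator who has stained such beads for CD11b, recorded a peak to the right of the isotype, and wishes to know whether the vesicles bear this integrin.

Vesicles lacking an antigen can still stain above isotype and empty-bead controls. The proper reference is therefore an equal quantity of identically processed vesicles from confirmed CD11b-negative cells, stained with the same antibody. Subtract their fluorescence, and accept detection only if the remainder consistently exceeds the variation among negative preparations.

Latex may also bind antibody despite blocking, so each antibody must be tested on blocked, vesicle-free beads. Where that background persists, try staining and washing before attachment. The antigen-negative vesicles are required in either sequence.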